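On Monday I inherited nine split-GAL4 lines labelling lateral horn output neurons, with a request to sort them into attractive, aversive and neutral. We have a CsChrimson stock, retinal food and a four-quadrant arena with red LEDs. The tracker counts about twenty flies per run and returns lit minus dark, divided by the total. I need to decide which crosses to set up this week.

What would these flies score if the labelled neurons did nothing? I can't assume zero. Empty split-GAL4 flies carrying the effector can be drawn to red light. If ours are, a line that spreads evenly could have enough aversion to cancel that pull, and I would wrongly file it as neutral.

So I need a tenth cross, with both empty hemidrivers, at matching insertion sites, and our CsChrimson stock. Borrowing an empty conventional GAL4 won't work, because it can be indifferent when the split version is attracted. The evidence is too narrow to predict our offset, so I'll measure it daily, interleaving the controls and matching rearing, retinal and intensity.

Each independent group gives me one score. For each line I'll subtract the control mean from its mean, with standard error √(s₁²/n₁ + s₂²/n₂), using each genotype's standard deviation and group count. After correcting for nine comparisons, reliably negative means relative avoidance and reliably positive means relative approach. I'll choose a margin now and write "neutral" only when the difference's whole confidence interval fits inside it.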